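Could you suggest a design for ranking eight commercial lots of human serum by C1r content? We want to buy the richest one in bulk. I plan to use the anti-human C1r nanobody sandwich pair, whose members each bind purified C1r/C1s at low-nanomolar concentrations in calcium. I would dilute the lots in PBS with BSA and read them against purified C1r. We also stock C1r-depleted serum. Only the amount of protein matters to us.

Ordinarily you would dilute each lot in PBS/BSA and read it off the curve, but with this pair that gives false negatives. Despite their tight binding to purified protein, these nanobodies detect C1r in serum only after EDTA is added. The calcium-dependent C1 complex, which also includes C1q, probably conceals C1r until EDTA separates the components.

Dilute every lot 1:100 in your buffer supplemented with 5 mM EDTA. That change matters more than anything else in the design. Prepare the standards and depleted serum in the same buffer, and run everything in duplicate on one plate. The depleted serum should read near blank.

A purchasing decision also needs signals that track the amount present. Spike each lot with a known quantity of C1r to check recovery, and run neighboring dilutions, such as 1:200 and 1:400, with EDTA held at 5 mM. Results within the standard curve should agree after correction for dilution.

Once those checks pass, rank the lots by their concentrations in EDTA and order the highest.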